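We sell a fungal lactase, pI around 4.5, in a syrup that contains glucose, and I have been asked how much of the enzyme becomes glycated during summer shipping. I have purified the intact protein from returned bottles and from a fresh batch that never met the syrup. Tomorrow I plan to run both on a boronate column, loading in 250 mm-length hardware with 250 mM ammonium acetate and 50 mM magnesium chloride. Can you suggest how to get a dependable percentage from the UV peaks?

Change the loading buffer first. That much salt can make unglycated acidic protein bind, exaggerating your percentage. Begin with 100 mM ammonium acetate, pH 8.6, without magnesium. Run both samples at several concentrations, and choose the one giving the least fresh-batch binding while replicates still agree. Elute with 400 mM sorbitol, because less may leave protein behind. Report bound area divided by total area for both samples. These settings rest on one enzyme, so confirm by intact mass spectrometry that little glycated lactase escapes and little unglycated lactase binds.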